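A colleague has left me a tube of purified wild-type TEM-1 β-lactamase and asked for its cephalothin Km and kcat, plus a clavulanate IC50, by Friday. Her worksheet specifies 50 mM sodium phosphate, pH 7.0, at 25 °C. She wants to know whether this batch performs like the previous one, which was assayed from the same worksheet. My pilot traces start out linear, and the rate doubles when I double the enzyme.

Is there any reason to depart from her worksheet? The combination of a β-lactamase and 50 mM phosphate makes me pause, because with KPC-2 it causes trouble. Phosphate inhibits that enzyme competitively, with a Ki close to 7 mM, and drives Km and IC50 up severalfold without spoiling the fit. For KPC-2, I would move to dilute HEPES with NaCl and vary the buffer concentration at fixed ionic strength.

But this tube holds wild-type TEM-1, which phosphate barely affects. The sensitivity belongs to particular enzymes, and this isn't one of them. I have no reason to change buffers or apply a correction, and keeping her conditions lets me compare the batches directly.

So I'll proceed as written. I'll measure triplicate initial rates at cephalothin concentrations on both sides of Km, fit v = Vmax[S]/(Km + [S]), and divide Vmax by enzyme concentration for kcat. For clavulanate, I'll use her substrate concentration and preincubation time and fit the dose-response curve. Then I'll send her the constants with their uncertainties and the assay conditions.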